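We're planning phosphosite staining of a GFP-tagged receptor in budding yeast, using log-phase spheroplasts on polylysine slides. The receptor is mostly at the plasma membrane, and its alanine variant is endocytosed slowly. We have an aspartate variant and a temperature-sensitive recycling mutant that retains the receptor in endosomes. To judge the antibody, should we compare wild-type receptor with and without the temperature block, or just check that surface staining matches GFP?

Best answer: The simpler test depends on the modified molecules being a representative sample of all the molecules. They won't be if the modification goes with moving on and is then promptly reversed. Most of the protein will be waiting, unmodified, while the few marked copies pass through somewhere else.

Your alanine result points towards phosphorylation accompanying uptake. I can't say that your receptor behaves this way, but it probably happens with a cycling plant kinase. If it happens in yours, a dark rim would lead you to blame a working antibody.

Use the block, because a pool too fleeting to see may stain once it piles up. Shift the alanine variant and a receptor deletion in the same background too, removing any relatives that share the epitope from the latter. Score rim and interior separately. You should see a GFP-associated internal gain only with wild-type receptor, though the shift might itself induce phosphorylation.

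Also blot the aspartate variant beside wild-type, phosphatase-treated and alanine proteins. Many antibodies ignore mimics, but one that is recognised offers an epitope that the cell cannot remove. If it gives a band while the last two are weak or blank, try it as your positive for surface staining.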